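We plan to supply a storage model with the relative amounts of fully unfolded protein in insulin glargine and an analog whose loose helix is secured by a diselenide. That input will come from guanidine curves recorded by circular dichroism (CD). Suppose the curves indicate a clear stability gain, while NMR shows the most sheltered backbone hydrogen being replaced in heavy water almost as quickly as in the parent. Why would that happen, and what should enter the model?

This mismatch is a known property of the analog at 25°C, with CD at pH 4 and exchange at pH 2 to 3. A two-state fit predicts about fivefold core slowing, whereas the actual slowing is under 1.5-fold. Weakening dimers does not remove it.

The reason is unsettled. CD may be sensing a helix that unfolds apart from the core, inflating the fitted gain. Alternatively, the gain may be real, with even the slowest amides exchanging through partial openings. Differences in conditions could contribute too. The model needs this distinction because only a global gain reduces the fully unfolded population by the predicted factor.

We will first run both measurements on both proteins in matched buffer, at one pH and temperature, keeping dimers to a minimum. Exchange rates, k, will come from exponential fits to the most protected amide peaks in successive TOCSY spectra.

Next, we will subtract the parent's CD unfolding free energy from the analog's to obtain ΔΔG. We will compare exp(ΔΔG/RT) with k(parent)/k(analog) and tabulate the exchange estimate, RT ln[k(parent)/k(analog)], beside ΔΔG. Agreement within error will let us use CD. A large shortfall will establish a conflict without explaining it, and neither number will be entered as the global gain.

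If the model requires one input, we will repeat exchange at increasing guanidine concentrations up to the onset of unfolding, tracking dimers and confirming EX2 behavior, in which rates reflect opening equilibria. A ratio rising toward the prediction will favor CD. We will favor exchange only if the ratio remains near one as unfolding starts.

While any conflict remains, we will run the model twice, multiplying the parent's small unfolded fraction by exp(−ΔΔG/RT) for each estimate, and act only on conclusions that both runs support.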